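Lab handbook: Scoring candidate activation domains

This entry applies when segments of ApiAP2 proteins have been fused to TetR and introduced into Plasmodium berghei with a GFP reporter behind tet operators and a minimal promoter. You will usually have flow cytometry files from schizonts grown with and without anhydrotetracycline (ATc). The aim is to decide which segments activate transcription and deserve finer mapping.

1. Always make a matching line with unfused TetR. TetR can drive the reporter by itself in this parasite, and ATc removes that signal too, so repression cannot establish that a segment works.
2. Integrate one copy of each construct, keeping the locus, promoters and reporter identical, because episome numbers vary.
3. Run wild type for autofluorescence, an operator-free fusion line for operator dependence, and constitutive GFP for scale.
4. Blot for TetR, since unequal protein levels can mimic differences in activity.
5. Gate schizonts on DNA content in treated and untreated samples, so that stages match.
6. Using untreated means, divide (fusion − wild type) by (TetR-only − wild type) to get fold activation. When the divisor is nearly zero, the ratio is unstable, so report fusion minus TetR-only.
7. Advance only segments that significantly exceed TetR-only across independent experiments. Activity in another species may not carry over.
8. Record ATc repression in its own column, because it measures the quality of the switch.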